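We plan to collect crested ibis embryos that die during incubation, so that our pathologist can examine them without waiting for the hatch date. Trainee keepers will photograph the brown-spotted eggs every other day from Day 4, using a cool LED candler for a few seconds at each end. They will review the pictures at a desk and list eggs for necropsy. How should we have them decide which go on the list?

People usually fear that frequent candling will overheat the embryos, but a few seconds on a cool lamp won't do that.

I'd think harder about asking inexperienced people to establish that something has stopped, when they can only view it indirectly through a patchy screen. The natural approach is to look for a sign of activity and take its absence as the answer. If the screen can hide that sign, healthy cases end up among the failures.

Left to themselves, your trainees will borrow the poultry rule of vessels for life and a blood ring for death. In ibis photographs vessels are easily missed, probably owing to the spots and image quality, and you shouldn't expect distinct rings. Living embryos would be listed for opening.

Have them examine the air cell from the blunt end, since its outline is the best-supported cue in these eggs. A sharp, smooth outline means that the egg stays put, with or without vessels. A blurred outline or vague cavity makes it a candidate, and a poor photograph should be retaken. The outline is still forming over Days 7–12, so don't list an egg for blurring until after that. Infertile eggs lack a sharp outline too, so check the Day 4 and Day 6 pictures for the growing, well-defined shadow that indicates an embryo.

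This is only a screen, and it will make mistakes. Before any listed egg goes to the pathologist, have an experienced keeper candle it again for arrested growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting.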